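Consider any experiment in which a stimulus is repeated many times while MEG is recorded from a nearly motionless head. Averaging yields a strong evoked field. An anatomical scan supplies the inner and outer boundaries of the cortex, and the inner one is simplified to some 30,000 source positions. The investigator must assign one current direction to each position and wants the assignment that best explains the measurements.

A column with strength s and unit direction u produces the field sLu, where L is its three-component lead field. Columns run from a white point w to a corresponding pial point p, which suggests u = (p − w)/‖p − w‖. Therefore, preserve vertex pairs during decimation and recompute Lu.

Changing u helps only if the field changes detectably, which takes roughly 15°. Restoring or patch-averaging white normals supplies about 10°, whereas these links supply about 25°. Expect gains only from the links. Evidence is sparse, so verify that free energy exceeds the decimated-normal model's by more than 3.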